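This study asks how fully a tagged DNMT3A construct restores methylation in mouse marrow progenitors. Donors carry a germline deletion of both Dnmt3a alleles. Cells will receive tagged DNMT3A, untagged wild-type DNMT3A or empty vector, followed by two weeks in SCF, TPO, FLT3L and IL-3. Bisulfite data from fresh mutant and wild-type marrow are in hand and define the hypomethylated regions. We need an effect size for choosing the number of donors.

Sample size will be based on the gap between the fresh mutant mean, M, and the fresh wild-type mean, W.

That gap would be too generous for cells with working DNMT3A, such as R878H heterozygotes or Dnmt3b knockouts. Those cells regain some methylation with empty vector alone, probably because cytokine culture maintains high DNMT3A expression, and so less remains for a construct to restore. Our donors lack both Dnmt3a alleles. The enzyme thought to drive that recovery is absent, and their controls should finish close to M.

We will therefore run an ordinary two-group power calculation, using the smallest worthwhile share of W − M and the variance between donors. No animals will be added to allow for recovery in culture.

Every arm will be scored over the predefined regions, and correction will be reported as (sample − M)/(W − M). The tagged construct will be tested against empty vector harvested on the same day, with untagged DNMT3A showing how much correction is attainable in two weeks.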